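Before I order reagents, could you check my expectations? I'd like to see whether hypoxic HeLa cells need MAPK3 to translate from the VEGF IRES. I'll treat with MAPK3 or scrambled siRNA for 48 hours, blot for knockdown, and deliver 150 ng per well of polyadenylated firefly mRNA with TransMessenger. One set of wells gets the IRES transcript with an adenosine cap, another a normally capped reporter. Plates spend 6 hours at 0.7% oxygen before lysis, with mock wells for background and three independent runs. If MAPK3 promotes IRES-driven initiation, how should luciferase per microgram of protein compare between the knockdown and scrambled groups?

I start with what each transcript can do. An adenosine cap doesn't recruit eIF4E, so output from that RNA should depend largely on the IRES, while the normally capped RNA reports ordinary initiation. Direct RNA delivery avoids cryptic promoters and splicing, and dividing by protein accounts for modest differences in cell number.

Could knockdown change how much template is available? Reduced uptake or generally faster decay would lower luciferase, but both reporters use the same delivery, coding sequence and poly(A) tail, so both should fall. To mimic a selective twofold effect, knockdown would have to roughly halve the average availability of the IRES transcript alone over six hours. The different cap and leader make that possible, but I see no particular reason to expect it. Any fixed stability difference between the RNAs cancels when each is compared with its own scrambled control.

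I also wonder whether losing MAPK3 would reduce cap-dependent translation, since ERK signalling feeds into it. With ERK2 still present, I'd expect a modest effect at most, and the capped wells will measure it.

So, if MAPK3 promotes IRES-driven initiation, I expect background-subtracted luciferase per microgram to be lower after knockdown for the IRES reporter, and unchanged or much less reduced for the capped reporter. The IRES-to-capped ratio should fall, whereas equal proportional drops would suggest a general effect on delivery or translation. I'd order the reagents as planned.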